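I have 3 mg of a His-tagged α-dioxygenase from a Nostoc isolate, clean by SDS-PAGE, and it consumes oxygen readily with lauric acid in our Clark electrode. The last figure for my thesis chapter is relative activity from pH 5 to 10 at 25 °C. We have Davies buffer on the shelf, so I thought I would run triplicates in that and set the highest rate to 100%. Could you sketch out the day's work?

A rate measured at a given pH also reflects the buffer, and α-dioxygenases can be strongly suppressed by phosphate, PIPES, HEPES or MOPS. Davies buffer carries phosphate into every measurement. Rates could drop as much as tenfold or so, and unevenly across pH, which converting to percentages would not repair.

In the morning, titrate three separate buffers at 25 °C for use at 0.1 M. You need sodium acetate for pH 5–6, Tris–HCl for pH 7–9 and glycine–NaOH for pH 9–10. Get a baseline in pH 7 Tris with 2 mM myristic acid and 1% Triton X-100.

In the afternoon, collect your triplicates, checking the chamber pH before and after each. Measure pH 9 in both Tris and glycine. Graph the buffers separately, because a step between them is a buffer effect that averaging would hide. A low value at pH 5 may partly reflect undissolved fatty acid.

This sensitivity is known from only a few homologues, so finish by comparing Davies with your single buffers at identical pH values.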